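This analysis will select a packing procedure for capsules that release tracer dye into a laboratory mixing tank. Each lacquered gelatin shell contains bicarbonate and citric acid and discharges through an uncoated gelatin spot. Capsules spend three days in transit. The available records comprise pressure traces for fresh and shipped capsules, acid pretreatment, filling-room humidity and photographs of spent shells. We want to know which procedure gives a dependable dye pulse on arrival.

Ranking procedures by the percentage of pressure retained is customary, but it can reward capsules that were weak from the start. Drying citric acid monohydrate removes water that speeds gas production. The wetted outlet then has longer to soften, which probably explains why such capsules can lose over half their burst pressure before any storage.

We will therefore compare absolute burst pressure with both the dye pulse requirement and fresh capsules containing undried acid. For at least five fresh and five shipped capsules per procedure, we will extract lag, subsequent slope and burst time, then plot burst pressure against burst time. Late, weak bursts with intact walls will suggest water shortage. Clumping and perforated walls will suggest reaction in transit.

Our default candidate is undried acid, filled and heat-sealed in foil at 15–19% relative humidity and kept at room temperature without desiccant. We expect it to fire later at similar pressure, although support is limited to small bench tests. Dried acid will be considered only if timing requires it and the outlet can be protected during pressurization.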